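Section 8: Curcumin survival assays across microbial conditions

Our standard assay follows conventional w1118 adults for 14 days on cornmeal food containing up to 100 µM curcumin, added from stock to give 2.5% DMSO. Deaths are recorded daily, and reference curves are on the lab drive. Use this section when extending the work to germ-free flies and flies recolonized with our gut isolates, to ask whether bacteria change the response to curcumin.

1. Reduce DMSO to 0.25% or less before preparing any food. The standard 2.5% can kill germ-free adults even when conventional flies tolerate it. Those deaths exaggerate toxicity, conceal benefits and mimic bacterial detoxification. Adding a solvent-free control to the old recipe would only tell you that the run was lost.

2. Divide each dose by the solvent volume fraction to get its stock concentration. For 100 µM, dividing by 0.0025 gives 40 mM. Add 250 µL per 100 mL of food.

3. Check that the strongest stock is fully dissolved before filter sterilization, because the filter removes undissolved curcumin. If solids remain, lower the top dose, disperse the powder directly in food, or validate another vehicle. Use more DMSO only after testing that amount in germ-free flies.

4. Pilot vehicle food against solvent-free food in germ-free flies, on our cornmeal diet and preferably for all 14 days. Support for 0.25% comes from one strain, and no exact toxic threshold is known. Score the sexes separately, since lethal concentrations of a chemical can differ about twofold in either direction.

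5. Hold the new solvent level constant across all doses and microbial conditions. Rerun conventional flies alongside the others, because the archived curves used a different vehicle concentration.

6. Set up vehicle and solvent-free vials for every condition, including each isolate. Recolonized flies can be more sensitive than germ-free ones, even at 0.25%, so one group cannot vouch for another.

7. Read the controls first. If vehicle survival falls below solvent-free survival in any condition, reduce DMSO and repeat, because the solvent is contributing to the deaths.

8. Once the controls agree, calculate curcumin's effect within each condition, for example as treated survival minus vehicle survival on day 14. Compare these effects across conditions, so that baseline differences are not credited to curcumin.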